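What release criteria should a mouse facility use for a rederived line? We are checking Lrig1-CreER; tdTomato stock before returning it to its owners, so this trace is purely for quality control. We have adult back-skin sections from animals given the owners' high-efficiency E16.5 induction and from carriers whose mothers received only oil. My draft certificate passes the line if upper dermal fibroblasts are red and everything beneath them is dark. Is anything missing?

Using the lower dermis as a built-in specificity control is common, but it could make you fail a perfectly good colony. When this driver recombines efficiently, reticular fibroblasts are among the cells it labels. Your rule would favour poorly induced animals, whose label lies mostly in arrector pili and dermal papillae.

Write separate criteria for leakiness and distribution. Judge leakiness from the oil-only carriers. For induced mice, expect label in papillary dermis, dermal papillae and arrector pili, with plenty in the dermal sheath. State explicitly that reticular label is acceptable. The fat layer should be mostly dark, although isolated Sca1+ cells may be red.

To document this, co-stain for PDGFRα and record what percentage of PDGFRα+ cells carry tomato in each fibroblast compartment, mouse by mouse. List sheath and interfollicular cells on different lines, and note age and hair cycle stage.

Avoid a fixed reticular cutoff, since the relationship with dose has not been properly established. Build a local reference range from your own counts and, if available, the owners' earlier slides.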